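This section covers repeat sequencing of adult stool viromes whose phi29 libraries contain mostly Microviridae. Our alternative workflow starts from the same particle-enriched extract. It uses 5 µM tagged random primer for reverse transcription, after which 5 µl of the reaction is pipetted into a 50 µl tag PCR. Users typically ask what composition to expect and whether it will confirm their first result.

No cleanup separates the two reactions, so tagged random primer reaches the PCR. It can probably add a second tag to the copies that reverse transcriptase makes from single-stranded DNA.

1. Calculate maximum carryover as primer concentration times transferred volume over PCR volume. Here it is 0.5 µM, enough to prime without a second-strand kit.
2. Tell users to expect about as much Microviridae as before, or slightly more, because this workflow also recovers single-stranded genomes.
3. Record any added cleanup, or heat denaturation with Klenow extension, because either could alter that outcome.
4. Map to assemblies plus a gut catalog containing RNA viruses, and pair libraries by donor, because individuals differ widely.
5. Tabulate families and genome types with and without Microviridae and Caudoviricetes, which can hide smaller shifts.
6. Verify abundance with a library that accepts single-stranded DNA without preamplification, because matching profiles may reflect a shared bias.

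This guidance rests on sparse evidence, and not every laboratory sees the pattern. Confirm it on several paired samples before processing a batch.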